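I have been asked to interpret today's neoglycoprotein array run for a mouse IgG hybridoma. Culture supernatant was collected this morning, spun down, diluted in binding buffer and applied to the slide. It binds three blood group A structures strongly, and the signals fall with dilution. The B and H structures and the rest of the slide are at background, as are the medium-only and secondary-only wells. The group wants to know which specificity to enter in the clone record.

Before trusting a tidy pattern, I want to know what the antibody has been through. Purified IgG that was frozen without a stabilizer can pick up a handful of false signals, even with a normal size-exclusion trace. Acid elution from Protein A can do something similar. With that history, I would examine damage-sensitive spots and ask for a fresh comparison.

This antibody, though, went from the culture to the slide on the same day. It has met neither a freezer nor an elution buffer, so those causes are absent. Adding trehalose or repeating the run with stressed controls would settle nothing here.

I can read the data in the ordinary way. I will subtract background, average the replicate spots, and compare glycans at a dilution below saturation. Three related structures bind, their close B and H relatives do not, and the blanks rule out the medium and detection reagent. I will enter the clone as blood group A-selective among the glycans tested, and suggest our routine confirmation on typed red cells.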